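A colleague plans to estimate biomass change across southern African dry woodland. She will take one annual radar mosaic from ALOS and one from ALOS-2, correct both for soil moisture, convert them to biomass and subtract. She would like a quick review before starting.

Annual mosaics can carry path stripes and between-sensor offsets that look like biomass change. Those who work with them find that moisture does not fully explain the sensor differences, so her correction could leave false gains or losses.

She should cross-calibrate over stable sites and combine several years per period, giving less weight to years with anomalous paths. This screening is practical, though not established as better, so she should check it against plain averaging at held-out stable sites. Her moisture correction should stay if it reduces stripes and false change there.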